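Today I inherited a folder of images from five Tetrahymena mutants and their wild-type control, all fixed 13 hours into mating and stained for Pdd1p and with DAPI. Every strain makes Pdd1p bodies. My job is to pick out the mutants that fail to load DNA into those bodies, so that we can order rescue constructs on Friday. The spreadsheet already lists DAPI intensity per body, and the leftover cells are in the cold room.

I can't rank loading from that spreadsheet. Even normal bodies look DAPI-poor, although their intense anti-DNA antibody staining suggests that they concentrate DNA. I could mistake successful loading for failure. Swapping dyes is a gamble, since nobody knows the cause. I'll stain the leftovers with an antibody to double-stranded DNA, trace bodies using Pdd1p, and compare each mutant's background-corrected body-to-nucleoplasm ratio with wild type. The evidence behind this is only qualitative, so before ordering I want a DNase control and in situ hybridization showing where an eliminated repeat sits.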